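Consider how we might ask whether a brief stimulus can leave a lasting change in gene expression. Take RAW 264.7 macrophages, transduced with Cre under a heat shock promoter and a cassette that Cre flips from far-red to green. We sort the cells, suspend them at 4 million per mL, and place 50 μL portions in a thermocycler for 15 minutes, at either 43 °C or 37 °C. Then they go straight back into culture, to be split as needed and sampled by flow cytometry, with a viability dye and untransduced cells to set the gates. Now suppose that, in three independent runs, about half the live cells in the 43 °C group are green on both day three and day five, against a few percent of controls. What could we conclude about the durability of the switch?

The first thing to ask is whether green cells on day five might just contain leftover protein from a brief burst of expression. RAW 264.7 cells double in roughly 12 to 20 hours, so even allowing for a pause after heating, a protein no longer being made would be diluted several-fold between your samples. The population should slide towards the negative gate. A steady green fraction in growing cultures, especially at similar brightness, fits continued expression from an inherited DNA rearrangement.

Another possibility is that leaky Cre keeps recruiting green cells while others disappear. However, the 37 °C controls reach only a few percent, and the heat shock response normally subsides within about a day. Replacement would have to be substantial and happen to balance losses in all three runs, which is unlikely. Heat-induced autofluorescence is also unlikely to persist in half the live cells after several divisions.

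You can conclude that a 15-minute pulse switches about half the recovered population, and that the change is stable through at least day five, most likely passing to daughter cells. Durability over weeks would need longer culture, since the reporter could eventually be silenced even though the DNA remains flipped.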